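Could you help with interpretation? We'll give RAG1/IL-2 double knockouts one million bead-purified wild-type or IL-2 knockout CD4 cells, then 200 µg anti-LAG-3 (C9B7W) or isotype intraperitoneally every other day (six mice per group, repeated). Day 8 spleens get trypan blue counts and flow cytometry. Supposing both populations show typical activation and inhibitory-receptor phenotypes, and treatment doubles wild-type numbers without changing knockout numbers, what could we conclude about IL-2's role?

If the inference that blockade needs IL-2 proved wrong, the likeliest source would be a knockout arm unable to respond for some other reason. One candidate is failed antibody engagement, which an isotype control cannot reveal. The knockout cells would have to lack most of their LAG-3 or receive far less antibody. Neither is likely. Their inhibitory-receptor phenotype is typical, the hosts are the same, and 200 µg every other day is a large excess for this number of cells. The wild-type doubling also shows that the regimen delivers active antibody.

A second candidate is donor history. IL-2 knockout mice develop lymphoproliferative disease, so their cells could arrive too chronically activated to expand further. A difference severe enough to erase a twofold response should, however, show up in the activation and inhibitory-receptor profiles, and these are typical.

The third lies in the purification. Total CD4 preparations from wild-type donors include Tregs, roughly a tenth of the cells, whereas Tregs are reduced and poorly maintained without IL-2. The antibody could thus act partly by relieving Treg restraint that exists only in the wild-type arm. That is plausible, but it is itself a consequence of IL-2, so it affects the proposed mechanism more than the dependence.

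The supported conclusion is that the increase in splenic CD4 numbers caused by LAG-3 blockade requires IL-2 in this lymphopenic setting. Because the hosts make none, the transferred cells are the relevant source. The claim should rest on the genotype-by-treatment interaction in absolute CD4 numbers, calculated from viable counts and flow frequencies. It does not establish that blockade raises IL-2 production, or distinguish proliferation from survival. Transferring Treg-depleted naive cells and adding back IL-2 would help define the route, but neither is needed for the basic conclusion.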